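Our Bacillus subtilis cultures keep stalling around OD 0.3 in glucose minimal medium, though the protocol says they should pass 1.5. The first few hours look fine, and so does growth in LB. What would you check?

I would check trace metals first, particularly iron and manganese. Normal early growth followed by a reproducible plateau suggests that something runs out, and some minimal recipes rely on impurities to supply these. Try about 10 µM manganese chloride and 10 to 50 µM freshly prepared iron, with citrate to keep it soluble. Add metals and magnesium after autoclaving, since they can precipitate with phosphate.

Next, check the genotype. Strain 168 and many derivatives need tryptophan, and carryover from LB can support the first few doublings. Supply 50 µg/mL, along with anything else the strain requires. B. subtilis also often grows better with 0.2% glutamate than on ammonium alone.

The quickest test is to split a stalled culture and add metals, tryptophan, glutamate or 0.5% glucose to separate portions, with one receiving everything and one nothing. Whichever resumes within two or three hours identifies the shortage. Do this as soon as growth stops, because starved B. subtilis lyses readily.

If nothing rescues it, measure the spent medium's pH. A value below about 6 points to weak buffering or poor aeration, so check the phosphate concentration, fill flasks to only a tenth of their volume, and shake at 200 to 250 rpm. If you just need cells meanwhile, 0.05% casamino acids plus tryptophan often helps, provided the medium need not be strictly defined.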